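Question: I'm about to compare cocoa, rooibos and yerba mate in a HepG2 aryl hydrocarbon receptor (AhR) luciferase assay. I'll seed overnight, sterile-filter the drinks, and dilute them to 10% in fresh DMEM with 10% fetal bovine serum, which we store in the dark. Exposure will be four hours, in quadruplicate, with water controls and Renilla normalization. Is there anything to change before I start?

Best answer: Look at what else goes into the water controls. You're assuming that adding no activator means having none, but a many-ingredient preparation can come with its own, and then even a potent addition changes little. Enzymologists can be fooled by a truncated DNA-unwinding enzyme that seems not to need ATP, probably because nucleotide rides along through purification.

In your plate the stowaway comes with the DMEM, possibly as tryptophan products. It lifts the controls, so an active drink could be written off as doing nothing.

Dark storage doesn't prevent this. Fresh DMEM can still push the reporter roughly 200–300-fold above phosphate-buffered saline (PBS). Your bovine serum will bring that down, sometimes modestly and sometimes almost completely, and you can't tell which beforehand.

Seed as usual, but change the exposure fluid. Aspirate, rinse gently, and add 100 µL per 96-well-plate well of 10% drink in warm calcium- and magnesium-free PBS, after piloting dilutions for toxicity and saturation. Include wells with the antagonist CH-223191 at 10 µM, which should barely lower a good baseline. Check attachment at four hours, since this buffer loosens cells. Finally, repeat the comparison in pure adult human serum. It also gives little background, but your top drink may not stay on top, so report both rankings.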